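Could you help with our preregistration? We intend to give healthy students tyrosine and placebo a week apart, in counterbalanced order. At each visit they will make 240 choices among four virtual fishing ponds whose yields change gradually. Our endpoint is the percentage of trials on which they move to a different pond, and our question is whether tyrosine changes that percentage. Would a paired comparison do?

Yes, a paired comparison answers your question.

Extra care is needed when a model is used to infer why people move. In healthy adults on four-option tasks with drifting rewards, tyrosine's estimated effect on seeking less-known options depends on the model's repetition term. It is about zero if only the latest choice counts, and a borderline reduction if earlier choices count with fading weights.

Your endpoint is counted straight from the choice log. No repetition term enters the calculation, so none can alter it.

1. For each visit, count choices that differ from the preceding one and divide by the number of valid transitions, which is 239 if no responses are missed.
2. Subtract each student's placebo percentage from their tyrosine percentage.
3. Estimate the mean difference and its confidence interval, using a paired t-test or a standard crossover analysis that includes visit.

Preregister that comparison and describe the result as tyrosine's effect on switch rate.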